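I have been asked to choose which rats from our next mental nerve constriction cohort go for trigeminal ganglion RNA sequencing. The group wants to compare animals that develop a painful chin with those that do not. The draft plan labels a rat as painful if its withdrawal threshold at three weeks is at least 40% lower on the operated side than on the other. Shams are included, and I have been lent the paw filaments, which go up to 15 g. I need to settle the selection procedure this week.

My labels will decide what the sequencing means. To reach the chin, I need about 12 days training rats to rear and keep eating from my fingers. That puts average thresholds near 16–32 g, so I must extend the borrowed set to 40 g.

The selection rule also needs replacing. If the healthy side rises from 16 to 32 g, an unchanged operated side qualifies as painful. I will take three baselines and require an operated-side decline beyond sham variation. If no rats qualify, I cannot form a painful group.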